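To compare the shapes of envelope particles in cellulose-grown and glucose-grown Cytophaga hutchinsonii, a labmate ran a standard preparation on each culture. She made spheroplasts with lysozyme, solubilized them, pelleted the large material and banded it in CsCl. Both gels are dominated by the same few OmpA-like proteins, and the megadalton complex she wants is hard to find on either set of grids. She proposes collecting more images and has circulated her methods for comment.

More images will not improve purity. Spheroplast formation can leave scraps of peptidoglycan, the likely glue holding these OmpA-like proteins in bodies large enough to purify with her complex. She should solubilize untreated cells, clarify, and ultracentrifuge. The resulting pellet, dispersed in detergent buffer, then gets 0.5 mg/mL lysozyme with 5 mM EDTA at 37 °C for 15 minutes. Repelleting should leave the unglued proteins behind. The benefit has been seen in only one organism, so she should first try each order on half of one culture and inspect the gels.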